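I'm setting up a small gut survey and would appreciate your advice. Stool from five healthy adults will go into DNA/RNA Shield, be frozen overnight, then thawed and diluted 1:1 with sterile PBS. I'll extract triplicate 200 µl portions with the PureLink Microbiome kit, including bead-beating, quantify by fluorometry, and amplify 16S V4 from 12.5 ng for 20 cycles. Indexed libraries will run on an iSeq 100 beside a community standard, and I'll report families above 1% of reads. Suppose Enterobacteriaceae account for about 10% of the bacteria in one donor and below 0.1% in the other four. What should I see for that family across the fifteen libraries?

The readout is the fraction of recovered, amplifiable 16S gene copies belonging to each family. Enterobacteriaceae lyse readily, match standard V4 primers well and can be recognised at family level from this region. Shield stops growth, so they should not bloom during handling. It can also release their DNA into the liquid, but extracting each whole 200 µl portion, with no supernatant discarded beforehand, retains that DNA.

Reagent contamination could supply the same signal, since kits and polymerases can carry traces of enterobacterial DNA. However, 12.5 ng of mostly bacterial DNA contains roughly ten million 16S copies. Lifting a negative donor to 1% would take around a hundred thousand contaminating copies per reaction, whereas reagent backgrounds are more plausibly tens to thousands. Stool lacking the family should therefore give only trace reads. Index misassignment from the positive donor is also too small: even if 1% of that donor's reads moved into another similarly sized library, they would add only about 0.1% Enterobacteriaceae.

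Gene copy number and recovery matter more for the exact percentage. Escherichia coli carries seven 16S copies, compared with roughly four to six in many gut bacteria, and incomplete lysis of tougher organisms would further raise its share. Together these could shift the estimate by up to roughly twofold, but a tenfold error would be needed to move any donor across the reporting threshold.

Enterobacteriaceae should therefore appear in all three libraries from the high donor, with close agreement, at roughly 10% of reads and plausibly as much as 15 to 20%. In the other twelve libraries, the family should range from no reads to a few tenths of a percent at most, and so go unreported. That means it is below the 1% cutoff in those four donors, though it may still be present.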